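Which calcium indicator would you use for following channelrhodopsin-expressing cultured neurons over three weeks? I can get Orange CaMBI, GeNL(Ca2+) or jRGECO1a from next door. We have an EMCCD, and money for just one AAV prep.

I would use jRGECO1a under a synapsin promoter, assuming your opsin is a blue-activated one such as ChR2. It gives much better time resolution on single neurons and needs no substrate, which matters over three weeks because repeated furimazine is costly and can be toxic.

Its main catch is that blue light transiently increases its fluorescence, mimicking a calcium response. Keep stimulation pulses brief and weak, and run the same protocol on neurons without the opsin. Image with dim light around 560 to 580 nm at 20 to 30 Hz, discarding frames that contain a pulse.

Transduce at about 5 to 7 days in vitro, trying 1,000 to 100,000 genomes per cell, and allow a week for expression. Use the lowest workable dose, and exclude the bright, unresponsive lysosomal puncta that can develop with time.

Orange CaMBI is an option if you use a red-shifted opsin such as Chrimson, or cannot tolerate any excitation light. Expect slower recordings, and wash out substrate after each session. Keep expression low, since at high AAV doses it can form puncta within about five days, leaving cells fluorescent but barely luminescent and unresponsive. GeNL(Ca2+) also avoids excitation, but I would favor it only if you need green emission or CaMBI aggregates.

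Before paying for the virus, borrow the jRGECO1a plasmid and transfect a few dishes with and without your opsin. If the blue-light artifact rivals the real response, spend the prep on CaMBI, but first check that weakly expressing neurons stay smooth and responsive for three weeks, as that is uncertain.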